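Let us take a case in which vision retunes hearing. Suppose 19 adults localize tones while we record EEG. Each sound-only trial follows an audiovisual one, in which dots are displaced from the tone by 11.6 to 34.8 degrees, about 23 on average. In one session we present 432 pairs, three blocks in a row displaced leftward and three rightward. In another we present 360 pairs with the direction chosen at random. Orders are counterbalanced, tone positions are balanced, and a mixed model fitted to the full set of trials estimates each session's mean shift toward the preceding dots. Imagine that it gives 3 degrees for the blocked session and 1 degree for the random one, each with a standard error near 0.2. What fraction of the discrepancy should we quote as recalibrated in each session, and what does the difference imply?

Consider what the listener brings to each sound-only trial. In the random session, the latest dots pull perceived position one way, while earlier pairs have pulled both ways and average out with respect to that direction. In the blocked session, the latest pair and the recent history agree, so any lasting adjustment adds to the immediate one.

One concern is that the blocked listener is not in a constant state. Adaptation must build at the start, then unwind and reverse when the direction switches, and it may fade somewhat during breaks. The mean over all trials could therefore understate the final level. However, each direction lasts 216 pairs, and recalibration typically develops substantially within tens of exposures. Transitions probably lower the mean modestly. They would matter for a claim about the plateau, but they neither invalidate a session average nor create the blocked advantage.

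A second concern is that the blocked session contains 72 more pairs. Extra trials in the random session would only add more mutually cancelling history, so length alone is an implausible source of a threefold difference. Counterbalanced orders and balanced tone positions likewise guard against practice effects and fixed localisation biases.

The fractions to quote are therefore 3/23, or about 13%, for the blocked session and 1/23, or about 4%, for the random session, each with a standard error near 0.9 percentage points. These are session averages relative to the mean discrepancy. The difference is 2 degrees, or about 9 percentage points, with a standard error of roughly 0.3 degrees if the estimates are treated as independent. It implies that a single exposure shifts hearing measurably and that consistent exposure accumulates beyond that immediate effect. These means alone do not distinguish two separate mechanisms from one process whose memory spans several trials.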